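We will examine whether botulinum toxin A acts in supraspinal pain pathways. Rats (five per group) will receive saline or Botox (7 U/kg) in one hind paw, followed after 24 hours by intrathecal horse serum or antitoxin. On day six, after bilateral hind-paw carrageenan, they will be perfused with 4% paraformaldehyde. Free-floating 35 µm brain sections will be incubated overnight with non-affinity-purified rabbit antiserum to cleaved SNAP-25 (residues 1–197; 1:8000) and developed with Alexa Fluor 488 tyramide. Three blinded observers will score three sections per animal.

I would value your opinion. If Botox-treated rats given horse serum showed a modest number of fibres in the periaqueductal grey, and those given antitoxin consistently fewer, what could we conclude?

Unpurified antiserum with tyramide amplification could reveal intact SNAP-25 or background staining. However, either would also appear in saline-injected rats, and neither should diminish with antitoxin, since the comparison group also receives horse serum and scoring is blinded. Background therefore would not explain a consistent difference.

Antitoxin neutralises extracellular toxin and cannot reach toxin already inside neurons, so protection when it is given intrathecally 24 hours later implies an exposed step along the route.

Provided the saline groups are essentially blank, you could conclude that paw-injected toxin produces modest SNAP-25 cleavage in periaqueductal grey fibres, probably after transfer between neurons. Whether that cleavage contributes to analgesia is a separate, functional question.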